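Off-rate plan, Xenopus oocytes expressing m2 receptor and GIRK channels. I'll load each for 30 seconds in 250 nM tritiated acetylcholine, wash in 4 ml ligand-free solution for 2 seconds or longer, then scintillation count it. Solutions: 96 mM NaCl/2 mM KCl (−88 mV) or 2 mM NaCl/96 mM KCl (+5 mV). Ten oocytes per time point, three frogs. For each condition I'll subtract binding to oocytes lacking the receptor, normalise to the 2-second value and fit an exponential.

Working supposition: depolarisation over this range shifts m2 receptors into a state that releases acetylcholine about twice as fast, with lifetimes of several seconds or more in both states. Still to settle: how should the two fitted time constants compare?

The obvious reading is that specific counts decay as exp(−t/τ), with τ = 1/koff. If depolarisation doubles koff, the time constant in high potassium should be half that in high sodium.

What could undo this is the unobserved first 2 seconds. If the depolarised receptors lost nearly all their ligand in that interval, I would be normalising to a small remnant and fitting background or a slow minority population. That would need a lifetime of about a second or less, whereas I am supposing several seconds or more. Taking illustrative lifetimes of 10 and 5 seconds, about 82% and 67% of the bound label would remain at the first point, so most of the decay is still there to measure. Dividing an exponential by its 2-second value changes its amplitude and leaves τ alone. The same goes for any lower starting occupancy in the depolarised oocytes.

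Label carried into the wash could also slow the apparent loss by rebinding. However, roughly 1 µl of 250 nM solution diluted into 4 ml gives only about 0.06 nM, some 4,000 times below the loading concentration and too little to reoccupy an appreciable fraction of the receptors. Label that sticks to or enters the oocyte independently of the expressed receptor is accounted for by subtracting the receptor-free oocytes at matching times in each solution.

Neither the delay nor the carryover is large enough to change the comparison, so the obvious reading holds. The fitted time constant at +5 mV (96 mM KCl) should be about half that at −88 mV (96 mM NaCl). On a semilog plot, both normalised curves will start at 1 at 2 seconds, and the depolarised one will fall about twice as steeply.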